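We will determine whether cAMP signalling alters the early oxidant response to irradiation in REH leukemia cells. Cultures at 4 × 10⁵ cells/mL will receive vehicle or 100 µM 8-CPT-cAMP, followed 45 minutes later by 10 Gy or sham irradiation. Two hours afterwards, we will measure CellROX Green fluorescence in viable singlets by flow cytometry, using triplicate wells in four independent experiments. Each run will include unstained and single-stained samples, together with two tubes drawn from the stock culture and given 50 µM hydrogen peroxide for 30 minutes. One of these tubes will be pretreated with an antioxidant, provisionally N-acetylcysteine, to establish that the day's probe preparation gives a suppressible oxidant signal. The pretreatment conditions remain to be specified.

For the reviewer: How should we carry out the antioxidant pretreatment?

The antioxidant tube has a narrow job, which is to show that the day's CellROX Green signal falls when the oxidant burden is reduced. It comes from the stock culture and never enters the irradiation comparison, so effects of N-acetylcysteine on cAMP signalling or radiation survival cannot confound the main result.

The concentration needs more thought. N-acetylcysteine reacts slowly with hydrogen peroxide, so a small excess over 50 µM would achieve little in 30 minutes, and millimolar amounts are needed. Protection will not keep improving as the concentration rises, however. The reagent is an acid, and tens of millimolar can overwhelm the medium's buffering, while even neutralised material adds an osmotic load. Stressed cells could then give a higher signal or drop out of the viable gate.

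A longer incubation has similar limits. It allows more cysteine to reach the cells, but glutathione restrains its own synthesis, and thiols left in medium oxidise and can generate peroxide in the presence of trace metals. Overnight treatment therefore risks a less dependable control for little gain. About an hour at a few millimolar should keep these problems small.

Leaving the antioxidant in during the challenge means that some peroxide will be consumed outside the cells. That would undermine a claim about intracellular antioxidant capacity, but no such claim is being made. Removing peroxide in either place tests whether the signal depends on oxidant, whereas washing would weaken the suppression and add handling.

I recommend pretreating with 5 mM N-acetylcysteine for 60 minutes at 37 °C in the usual medium at 4 × 10⁵ cells/mL, with the partner tube receiving vehicle for the same period. Make the stock fresh on the day and adjust it to about pH 7.4. Then add the peroxide without washing, and stain both tubes identically. I am fairly confident that this will clearly reduce the peroxide signal, and it need not return fully to baseline for the control to serve its purpose.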